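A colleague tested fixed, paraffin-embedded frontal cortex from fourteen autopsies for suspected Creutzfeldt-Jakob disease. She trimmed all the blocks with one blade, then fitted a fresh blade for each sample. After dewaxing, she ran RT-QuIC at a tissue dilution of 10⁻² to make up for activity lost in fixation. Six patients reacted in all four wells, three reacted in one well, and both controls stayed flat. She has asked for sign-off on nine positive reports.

The shared trimming blade touched every block, so it could have spread prions onto the surfaces she then sampled. Her loading adds a second doubt. At 10⁻² or 10⁻³, dewaxed brain is more prone to false signal than to inhibition. This varies between laboratories, and two quiet controls cannot exclude it.

The reports should wait. She should recut using one new blade for trimming and another for sampling on every block. Replating is insufficient, because chance reactions may vanish while transferred prions react again.

She should then titrate strong and weak positives beside dozens of matched negatives from 10⁻² to 10⁻⁸, cleanly recutting reactive negatives before selecting the best-separating dilution. The starting candidate is 10⁻⁴ tissue, or 1:1,000 of a 10% homogenate.

At that dilution, checked on independent known samples, a positive needs at least two of four wells rising and an average peak above the negative mean plus five standard deviations. Single-well results need four more wells, judged with the originals. Patients reacting only at heavier loadings need immunohistochemistry.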